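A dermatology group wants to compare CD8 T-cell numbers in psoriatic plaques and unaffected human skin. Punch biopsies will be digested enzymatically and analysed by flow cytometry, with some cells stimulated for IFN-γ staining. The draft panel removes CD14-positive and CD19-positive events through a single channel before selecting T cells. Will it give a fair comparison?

The draft treats CD14 as proof that an event is not a T cell, yet CD8 T cells bearing it occur in human skin.

**1. How could this distort the comparison?**
Those cells would drop out of the count, and plaques and unaffected skin need not lose equal shares. Once CD14 and CD19 share a colour, reanalysis cannot reliably separate them.

**2. Would the best IFN-γ producers be lost too?**
In human liver, the CD14-bearing cells respond strongly to stimulation. That is not established for skin, so the group should read IFN-γ in each fraction.

**3. What should the group do?**
It should assign CD14 a colour of its own, block Fc receptors, and select live CD45+CD3+CD8+ cells through tight lymphocyte and singlet gates. Even in liver, laboratories disagree about abundance, so a few pilot skin digests should be checked. A fluorescence-minus-one tube sets the CD14 boundary, and each file is scored for CD8 frequency and IFN-γ positivity with and without the exclusion. The main comparison should count both fractions together.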